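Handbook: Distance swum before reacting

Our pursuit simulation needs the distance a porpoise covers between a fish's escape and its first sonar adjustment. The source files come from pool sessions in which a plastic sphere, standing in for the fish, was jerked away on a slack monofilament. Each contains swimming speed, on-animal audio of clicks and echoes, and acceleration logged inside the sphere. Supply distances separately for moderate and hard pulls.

Most people would multiply speed by the delay from acceleration onset to response. That includes perhaps 100 ms of line tightening and sphere rotation, which hardly change the echo, and can double the distance.

1. Stack successive echoes by range, because this shows what the animal could hear.
2. Start timing at the tip of the sphere's sharp V, where closing becomes receding. Skip rounded turns, whose timing is uncertain.
3. Multiply speed by the delay from that tip to the click-rate response.
4. Group pulls by gravity-free root-mean-square acceleration, since the sensor measures strength well.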